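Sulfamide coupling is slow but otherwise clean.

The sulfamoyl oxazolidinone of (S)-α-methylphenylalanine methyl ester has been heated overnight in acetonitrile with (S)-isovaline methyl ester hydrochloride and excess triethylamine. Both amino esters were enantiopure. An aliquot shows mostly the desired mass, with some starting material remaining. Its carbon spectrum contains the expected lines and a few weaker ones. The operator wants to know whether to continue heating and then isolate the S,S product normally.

The standard remedy is to keep heating with base, and its weakness is that it can scramble amino ester stereocentres. That probably happens through reversible removal of an α-hydrogen, though the evidence is limited. With ordinary amino esters it can produce a substantial second set of NMR signals, and is a reason to choose a cold sulfamoyl chloride coupling.

Here, neither partner has an α-hydrogen. Both α-methylphenylalanine and isovaline are fully substituted at that carbon, so base cannot invert them in this way. Their bulk also accounts for the slow reaction. Continue with the existing procedure.

1. Maintain the prescribed temperature and keep the mixture dry. Confirm that enough triethylamine was charged to free the amine from its hydrochloride and leave an excess.
2. Sample every few hours by TLC or LC-MS. Stop when the sulfamoyl oxazolidinone is gone, or when product stops accumulating, since further heating then only invites decomposition.
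3. Cool the mixture, evaporate the solvent and dissolve the residue in ethyl acetate or dichloromethane.
4. Wash with 1 M hydrochloric acid to remove triethylamine and unreacted amino ester. Follow with brine, then dry and concentrate.
5. Chromatograph on silica to separate the product from released oxazolidinone and any remaining starting material.
6. Record proton and carbon spectra, a mass spectrum and an optical rotation as usual. Expect a single set of product signals.

Assign the weaker lines in the aliquot by comparison with spectra of the starting materials and free oxazolidinone, all of which belong in an unfinished reaction. If any persist after chromatography, check by LC-MS for symmetrical sulfamides or hydrolysed ester, and repurify.

There is no stereochemical reason to change routes, shorten the heating or prepare a reference from the opposite enantiomer. The product retains the S,S configuration supplied by its starting materials.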